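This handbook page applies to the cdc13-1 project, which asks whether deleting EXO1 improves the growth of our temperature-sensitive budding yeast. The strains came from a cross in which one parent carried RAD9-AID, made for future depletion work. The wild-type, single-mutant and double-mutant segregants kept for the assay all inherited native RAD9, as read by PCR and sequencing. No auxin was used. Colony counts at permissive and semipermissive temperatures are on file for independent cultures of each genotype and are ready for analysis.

Counts like these arise because each plated cell either forms a colony or fails to, with odds set by the temperature and its whole genotype. That genotype includes any tags. An uninduced degron can leave a protein severalfold scarcer, even without TIR1, and a shortage of a checkpoint protein such as Rad9 could pass unnoticed in healthy cells while letting cdc13-1 cells grow. Segregants carrying RAD9-AID would therefore need a Rad9 blot and a comparison with untagged mutants.

The assayed segregants all have native RAD9. The degron was left behind in the cross, so use the standard analysis.

1. For each culture, correct the counts for dilution and divide the semipermissive count by the permissive count. This gives a surviving fraction that does not depend on how dense the culture was.
2. Confirm that cdc13-1 alone survives poorly compared with the wild type. A rescue can be measured only at a temperature where there is a defect.
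3. Compare exo1Δ alone with the wild type. This shows whether the deletion changes survival when telomere capping is intact.
4. Subtract the mean surviving fraction of cdc13-1 from that of cdc13-1 exo1Δ. This difference is the effect of the deletion. Use plates incubated together, because small temperature differences matter greatly for this allele.
5. Calculate a confidence interval from the variation among independent cultures. Duplicate plates from one culture reflect only plating and counting error.
6. Check that separate segregants of the same genotype agree, where you have them, as in any cross. Agreement makes a stray background mutation an unlikely explanation.
7. If the difference is clearly positive, report that deleting EXO1 suppresses the growth defect, and state the temperature so that others can repeat it.

No additional strains or Rad9 measurements are needed for this conclusion.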